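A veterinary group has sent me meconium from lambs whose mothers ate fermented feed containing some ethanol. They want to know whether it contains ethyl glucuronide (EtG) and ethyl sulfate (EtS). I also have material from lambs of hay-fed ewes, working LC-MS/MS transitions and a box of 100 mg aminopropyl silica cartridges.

Each peak I measure will reflect both the metabolite that accumulated in the fetal gut and whatever leaves the cartridge with it. With human meconium, ammoniacal methanol releases interferences alongside both analytes, and 5% methanolic formic acid releases them with EtG. I should therefore give the impurities their own fraction.

After conditioning, I will load in 2:1 acetonitrile/methanol, rinse with methanol and dry. EtS should leave in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile, a solvent that keeps EtG and impurities bound. Next I will discard 1 mL of 1% formic acid in methanol and 1 mL methanol as washes, dry, and recover EtG with 1 mL of 3% formic acid in methanol. I will evaporate the eluates apart to avoid forming ammonium formate.

For sheep, this is only a starting point. I will spike the hay-fed material and assay every fraction beside an unspiked portion. If EtG escapes into the acid wash, I will lower its strength or volume. My calibrators will be made in blank lamb meconium.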